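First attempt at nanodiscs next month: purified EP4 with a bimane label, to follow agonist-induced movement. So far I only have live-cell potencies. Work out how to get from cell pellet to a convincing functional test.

I'd solubilize membranes in 1% DDM/0.2% CHS with a removable antagonist, then affinity purify. Using a minimal-cysteine construct with a cytoplasmic TM6 cysteine, checked in cells first, label with tenfold excess monobromobimane and remove free dye.

Reconstitute with MSP1D1 and 3:2 POPC:POPG at roughly 1:10:600 receptor:scaffold:lipid, rehearsing with empty discs. Add Bio-Beads overnight, recapture the receptor, wash out antagonist and run size exclusion.

Excite at 380 nm and scan 420 to 520 nm, expecting quenching and a red shift. Titrate PGE2 from 1 nM to 30 µM, since uncoupled receptor may need far more than cells do. Membrane disruption itself can also weaken EP4's agonist and antagonist binding. That varies between systems and may not apply to discs, so measure both potencies there.

A convincing response saturates, exceeds vehicle, is blocked by antagonist and is enhanced by Gs or mini-Gs. If it's flat, radioligand binding distinguishes inactive receptor from a poor label position.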